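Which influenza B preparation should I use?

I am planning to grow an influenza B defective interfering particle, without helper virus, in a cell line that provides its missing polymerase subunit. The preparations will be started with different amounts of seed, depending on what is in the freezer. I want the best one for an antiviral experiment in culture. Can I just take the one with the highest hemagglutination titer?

Choose by suppression. With influenza A DI244 in PB2-supplying MDCK cells, very sparse seeding leaves titers normal while interfering RNA drops and suppression weakens over tenfold. That isn't established for influenza B, so compare inputs of 0.1, 0.01, 0.001 and 0.0001 plaque-forming units per cell, with 0.01 as your default. Harvest at peak plaque titer. Give non-complementing cells 125 μL per million cells, include medium-only wells, and challenge at a low multiplicity, 0.01. Plaque the 24-hour supernatants on non-complementing cells, and use the preparation that leaves the least virus.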